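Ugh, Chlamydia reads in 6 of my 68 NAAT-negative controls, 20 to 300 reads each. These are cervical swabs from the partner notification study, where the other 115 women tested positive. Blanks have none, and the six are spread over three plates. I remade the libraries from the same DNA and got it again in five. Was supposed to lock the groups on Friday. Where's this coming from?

Most are probably infections the clinic missed. NAAT is more sensitive than 16S, but only detects what its own swab collected. At 95% clinical sensitivity, 115 positives imply about six misses (115 × 0.05/0.95), which fits. DNA deposited by a partner is also possible. Clean blanks, three plates and five repeats argue against a library problem, although carryover during extraction would also repeat from the same DNA, so confirm before relabelling.

Today, check that the ASV matches C. trachomatis and whether the six were extracted beside strong positives. Then run a validated C. trachomatis NAAT or replicate qPCR on fresh extracts from second swabs or leftover specimen, alongside blanks and a few other negatives and away from positives. A positive supports infection, unless those controls come up similarly. A negative, with the old extract still positive, favours extraction carryover, though very low loads can come and go. Ask the clinic about test dates, sampling sites and antibiotics, and tell the study clinician now, since these women may need retesting and treatment.

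You can still lock on Friday by locking the rule: reclassify confirmed cases as infected, exclude unresolved ones from the primary comparison, and keep the original labels for sensitivity analyses with the six in each group. If no specimen remains, they stay unresolved. If you can, screen the other 62 by qPCR too, because 16S can miss low loads. For the same reason, NAAT-positive women without reads stay positive.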